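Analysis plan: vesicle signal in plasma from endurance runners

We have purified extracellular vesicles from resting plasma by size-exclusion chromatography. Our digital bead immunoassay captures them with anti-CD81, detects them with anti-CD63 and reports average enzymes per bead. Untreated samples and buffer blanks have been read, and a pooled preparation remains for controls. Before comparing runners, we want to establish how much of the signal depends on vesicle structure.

A bead lights up when it holds anything bearing both proteins, including a membrane fragment. Tween-20 at up to 15% can therefore nearly triple the signal, probably by multiplying such fragments, so it will not serve as our negative control.

We will instead sonicate a cooled, detergent-free aliquot for 20 minutes and assay it beside an equal untreated input and a blank. We will report (sonicated − blank)/(untreated − blank), expecting a value near zero. Because evidence for this timing is limited, we will first check 0, 5, 10, 20 and 30 minutes.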